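Neurofilament staining is supposed to show whether nerve endings have survived an antibody attack. I read that the filament can shatter and remain stainable, so a simple positive count includes wrecked endings. Investigators have to look for continuous branches to establish preservation.

A fluorescent reporter in roots is supposed to show which cells use a promoter. Some reporter protein escapes into neighbours, making the active region look wider. In each case, detecting the molecule proves less than it seems, because it outlasts or leaves its proper setting.

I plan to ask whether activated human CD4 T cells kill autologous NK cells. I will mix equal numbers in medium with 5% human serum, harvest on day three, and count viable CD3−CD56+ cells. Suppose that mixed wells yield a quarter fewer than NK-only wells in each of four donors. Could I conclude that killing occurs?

My count also lets a molecule stand for a whole cell after time for rearrangement. The root is the closer match: T cells make CD3, and adjacent NK cells receive it. Living NK cells would leave my gate, and I would record them as dead. A quarter is well within what this can explain.

NK cells in these cultures gain surface CD3 through contact, along with faint CD4 staining that is probably transferred too. I must identify them independently. I will apply CFSE before mixing, count live dye-positive singlets with NK markers, and include those dim for either T marker. If the deficit disappears, it came from gating. If it remains, I can begin distinguishing killing from reduced growth.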